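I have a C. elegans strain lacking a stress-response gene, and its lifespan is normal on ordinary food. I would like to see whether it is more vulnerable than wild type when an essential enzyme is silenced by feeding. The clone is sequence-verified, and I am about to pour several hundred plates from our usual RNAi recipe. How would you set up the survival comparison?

Hold off on the big batch until you have calibrated the IPTG. Usual recipes aim for maximal silencing, and severe loss of an essential enzyme can kill worms equally fast whether their defenses work or not. A mutant's disadvantage is more likely to show under partial knockdown.

Induce small cultures at 0.1, 0.25 and 1 mM, keeping induction time and density fixed, and pour a few plates to match each. Start wild type on them at late L4. Look for a dose that takes about 15–20% off lifespan. Although 0.25 mM is a sensible first guess, it rests on little evidence, and clones differ.

Then run both strains, preferably at two doses, with empty vector induced the same way. Use a log-rank test on the treated groups, and compare the strains' values of 1 − (RNAi mean lifespan / empty-vector mean lifespan). Check by qRT-PCR that the transcript falls similarly in both. Should the strains die early and together, go lower before accepting a negative. Should neither respond, go higher.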